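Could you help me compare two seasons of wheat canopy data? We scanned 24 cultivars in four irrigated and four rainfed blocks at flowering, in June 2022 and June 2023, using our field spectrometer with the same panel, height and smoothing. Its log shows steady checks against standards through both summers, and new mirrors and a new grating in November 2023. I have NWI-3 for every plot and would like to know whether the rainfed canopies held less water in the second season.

The date of the refit is what matters: November 2023 falls after both campaigns. Changing mirrors or gratings can offset a 970 nm index despite white referencing, and datasets on either side of such a change need simultaneous readings of shared plots to align them. All your scans came through the original, stable optics, so you can compare them as they stand.

1. Screen the spectra for passing cloud, saturation and faulty panel readings, using the same rules for both years.
2. Average repeat scans to give one value of NWI-3 = (R970 − R880)/(R970 + R880) per plot and season.
3. Fit year, water regime, cultivar and their interactions, with random block effects that follow your layout. Include a plot effect if you reused the plots.
4. Estimate the rainfed contrast, 2023 minus 2022, with a confidence interval. A positive contrast indicates less canopy water in 2023.
5. Interpret it alongside rainfall, canopy cover and the irrigated contrast, since a smaller canopy also holds less water.

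Report the result as a seasonal difference at flowering, with no instrument adjustment.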